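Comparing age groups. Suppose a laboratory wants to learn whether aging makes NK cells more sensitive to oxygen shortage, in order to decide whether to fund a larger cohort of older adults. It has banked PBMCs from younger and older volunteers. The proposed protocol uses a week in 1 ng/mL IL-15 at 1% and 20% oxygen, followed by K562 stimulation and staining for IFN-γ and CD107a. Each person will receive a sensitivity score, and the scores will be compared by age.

Build the scores from day 3 cultures of whole PBMCs, when suppression of both markers is visible. By day 7, CD107a tends to equalize and IFN-γ favors hypoxia, apparently because normoxic cells lose cytokine output as they divide. If younger donors' cells divide more, their controls will fall further and they will look more resistant. A difference in growth could thus launch a cohort study of oxygen sensitivity.

Challenge the cells for five hours at their assigned oxygen level. Score each marker as the background-subtracted percentage positive at 1% divided by that at 20%, and show both components for each age group.

Apply a division-tracking dye at seeding, and compare the groups again within equal division counts. An age difference that fades after matching points to proliferation. Because support for this schedule is limited, first try both days in a few donors of each age.

If the funding decision concerns cytotoxicity, measure target death as well. Day 7 is suitable for that purpose, because the killing deficit persists after degranulation evens out.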